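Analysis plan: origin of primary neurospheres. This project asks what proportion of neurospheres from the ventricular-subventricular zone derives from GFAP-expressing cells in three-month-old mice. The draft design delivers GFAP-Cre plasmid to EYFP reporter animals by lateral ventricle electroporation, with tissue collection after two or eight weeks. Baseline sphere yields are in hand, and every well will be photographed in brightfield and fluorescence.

1. Replace electroporation with tamoxifen induction in GFAP-CreERT2 reporter mice as the primary labeling method. Plasmid delivered from the adult ventricle mostly labels the ependymal layer and essentially misses the sphere-forming lineage. The draft design would therefore return a fraction near zero at either time point, reflecting the delivery route. Interpretation of the tamoxifen arm will acknowledge that deeper astrocytes also recombine.

2. Pilot about three mice per method, with tamoxifen induction as the positive control. This local check matters because the evidence on electroporation is limited to small groups and one protocol in young adults.

3. Section parallel electroporated animals to exclude failed delivery. Labeled neuroblasts will not count as evidence of reaching sphere-forming cells, because the surface population makes a few neurons itself.

4. Fix the size threshold before imaging. For this project, a sphere must measure at least 50 micrometers across and clearly exceed ten cells. Record smaller clusters separately. Electroporated cells are expected to form clusters of 5-10 cells that appear within a week, peak around two weeks and largely vanish by four.

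5. Passage apparent positives to test self-renewal. Stalled clusters should disappear. Longer feeding, FGF2 and LIF are not expected to rescue them.

6. Calculate p as labeled full-sized spheres divided by all full-sized spheres, for each mouse and method. If none of N is labeled, report 3/N as the approximate 95% upper bound, noting that it ignores variation between animals.

7. Size the main cohort as desired labeled spheres divided by (p × spheres per mouse). A method with no positives will be dropped instead of scaled up.

8. Limit conclusions to the cells actually labeled. A negative electroporation result excludes neither rare late contributions nor sphere formation by quiescent stem cells that escaped the plasmid.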